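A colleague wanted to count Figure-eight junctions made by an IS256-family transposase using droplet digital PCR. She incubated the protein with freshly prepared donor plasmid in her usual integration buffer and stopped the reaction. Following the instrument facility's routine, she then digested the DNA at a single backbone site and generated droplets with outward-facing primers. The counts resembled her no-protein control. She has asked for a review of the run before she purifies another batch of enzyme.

The restriction digest came after the reaction had stopped. The droplets received linear DNA, but the transposase only ever met a largely supercoiled donor. An enzyme of this kind can fail to join ends detectably on that substrate, even while preferring supercoiled targets for integration. No instrument can count junctions that were never made, so this run does not condemn the protein.

She should split the plasmid and cut half at the backbone site first, checking that both ends and their flanks survive. After cleanup, this is her main substrate. An equal amount of supercoiled donor should be incubated in parallel and digested after stopping, so that both samples enter the droplets in the same form. She also needs a linear one-ended donor and her no-protein control, and should sequence cloned products before trusting positive droplets.

The linear preference is known only from endpoint PCR on one enzyme, so no particular fold gain can be promised. Adding relaxed circular donor would let her test whether relaxation suffices or free DNA ends matter.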